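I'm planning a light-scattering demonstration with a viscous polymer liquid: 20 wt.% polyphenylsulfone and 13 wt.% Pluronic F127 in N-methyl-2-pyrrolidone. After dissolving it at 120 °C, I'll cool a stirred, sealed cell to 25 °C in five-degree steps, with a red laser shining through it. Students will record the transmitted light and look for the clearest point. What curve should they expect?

Best answer: Your sweep presumes that a single-phase region lies somewhere between hot and ambient. In mixtures that separate on heating, that region lies at the cold end, possibly below anything you visit. That is true here, so expect strong scattering throughout and no clearing transition. Students might mistake the least murky reading for one.

The liquid is two-phase from 20 °C up to about 200 °C. To show them a clear sample, prepare a second cell and, once all heating is over, chill it sealed to about −16 °C. Try overnight, and don't worry if it gels. Let it stand until it reaches 20–25 °C, with no warm bath. It should be transparent and fluid, because separation is slow to begin again. Nobody has established how long that lasts, so time a spare before the class.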